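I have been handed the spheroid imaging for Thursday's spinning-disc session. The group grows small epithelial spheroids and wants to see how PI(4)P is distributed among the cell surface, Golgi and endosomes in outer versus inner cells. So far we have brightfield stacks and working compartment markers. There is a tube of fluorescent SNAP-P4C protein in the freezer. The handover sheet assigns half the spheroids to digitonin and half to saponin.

Why halve them? That would make sense with an antibody, which shows Golgi PI(4)P after digitonin and surface PI(4)P after saponin. My reagent is a recombinant domain, and it can show both, plus endosomes, in one cold saponin preparation. Splitting would mix differences between compartments with differences between spheroids. The stain works in spheroids, so they all get the same treatment.

Since the reason for the difference from antibodies is unknown, I won't improvise.

1. I will warm PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde to 37°C, add it, and allow 20 minutes on the bench.
2. Two rinses follow, then 20 minutes in PBS with 50 mM ammonium chloride.
3. The spheroids go onto ice for a wash in cold 10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2.
4. They stay there for 45–60 minutes in this buffer plus 500 nM probe, 0.5% saponin and 5% BSA.
5. I will wash cold three times, apply 2% paraformaldehyde for 10 minutes on ice and 10 off, then quench, rinse and mount.

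In each stack I will segment the three compartments from their markers. My per-cell readout is (Golgi mean − background)/(plasma membrane mean − background). It is only relative, because equal detection at both membranes is unproven.

Simultaneous labelling rests largely on qualitative HeLa images, so I need controls in our material. Spare spheroids will each get one inhibitor at 100 nM for 30 minutes. I expect GSK-A1 to reduce mainly surface signal, PI4KIIIβ-IN-10 Golgi signal, and PI-273 endosomal signal with some Golgi loss. I will also compare faint GFP-P4C cells before fixation and after staining. If the core looks dark, I cannot call it empty, since the lipid could be occupied or the probe might not have reached it.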